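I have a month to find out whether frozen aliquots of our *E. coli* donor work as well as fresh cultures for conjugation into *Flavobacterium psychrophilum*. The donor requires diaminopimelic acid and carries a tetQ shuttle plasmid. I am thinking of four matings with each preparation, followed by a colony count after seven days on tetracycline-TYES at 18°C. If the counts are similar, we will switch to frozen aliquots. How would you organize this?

Spend the start of the month changing the marker. *F. psychrophilum* can give hundreds of false-positive colonies on tetracycline-TYES in a week, including after matings with no plasmid present. Your two preparations could therefore look equal even if freezing ruined transfer. This is established for one donor-recipient pair, and I would assume it applies to yours. Gentamicin largely prevents the background, with real transconjugants appearing in about 3–4 days.

1. Replace the tetQ coding sequence with the pZXL5 gentamicin marker, preserving the expression signals, and sequence the vector.
2. Transform your donor using 100 µg/mL ampicillin and 0.3 mM diaminopimelic acid, then freeze aliquots.
3. Run the fresh and frozen matings alongside matings with plasmid-free donor.
4. Collect each in 1 mL TYES and plate equal densities on TYES with 10 µg/mL gentamicin, without diaminopimelic acid.
5. Read after 3–5 days at 18°C, expecting empty controls, and verify clones by plasmid extraction.

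Adopt the frozen aliquots if their yield on gentamicin is comparable to that of fresh cultures.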